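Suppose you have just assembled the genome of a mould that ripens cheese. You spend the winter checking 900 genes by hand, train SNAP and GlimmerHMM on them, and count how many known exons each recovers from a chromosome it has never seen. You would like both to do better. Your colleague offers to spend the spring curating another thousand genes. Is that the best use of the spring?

Look first at how much DNA you included around each gene, because that can matter as much as how many genes you have. Going from 250 bases to 1,000 can lose SNAP up to roughly ten points of exon accuracy, yet leave GlimmerHMM level or a little better. So cut out the same genes with 250, 500 and 1,000 bases per side, retrain both programs, and give each whichever length gets the most accurate exons on separate tuning genes. The evidence is slim, so let your own mould decide.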